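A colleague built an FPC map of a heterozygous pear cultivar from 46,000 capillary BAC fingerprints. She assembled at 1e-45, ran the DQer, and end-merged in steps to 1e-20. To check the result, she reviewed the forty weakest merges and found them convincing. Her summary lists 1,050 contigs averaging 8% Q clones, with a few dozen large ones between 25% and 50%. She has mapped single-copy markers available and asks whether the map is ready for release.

The large contigs that still hold 25–50% Q clones stand out, because they may be chimeras. The DQer merely retries contigs at stricter cutoffs, so false joins with strong band sharing survive it, questionable clones included. Such joins form in the initial build, which her merge review never examined.

Before release, she should divide Q clones by total clones for every contig and inspect from the highest value down to about 20%, discounting tiny contigs with one Q clone. Contigs with conflicting linkage groups also belong in the queue.

She should then test markers on several clones from each part. Two or more clones on one chromosome and two or more on another establish a chimera. A lone dissenter calls only for removing or reassigning that clone.

Confirmed chimeras often withstand rebuilding at 1e-60. She should split those by hand according to the markers and verify that each piece maps to one region.

Experience with Q ranking varies between labs, so she should also test random low-Q contigs and compare confirmation rates. Q fraction alone never justifies splitting.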